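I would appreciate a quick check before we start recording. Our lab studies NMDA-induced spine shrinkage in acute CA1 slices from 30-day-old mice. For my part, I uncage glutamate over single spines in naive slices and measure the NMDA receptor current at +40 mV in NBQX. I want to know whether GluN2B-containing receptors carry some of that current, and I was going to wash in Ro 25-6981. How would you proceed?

NMDA receptors can signal through agonist binding as well as through ion flow, and Ro 25-6981 can reduce the flow while sparing the binding-driven signal. That matters when the endpoint is shrinkage, which calls for a glutamate-site competitor such as conantokin-G. Your endpoint is the current itself, so go ahead. Record a stable baseline, apply 1 µM Ro 25-6981 while uncaging until responses plateau, and calculate 1 − (drug amplitude/baseline amplitude). Inhibition beyond the rundown in vehicle supports a GluN2B contribution, although partial block of mixed receptors means it can underestimate that contribution.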